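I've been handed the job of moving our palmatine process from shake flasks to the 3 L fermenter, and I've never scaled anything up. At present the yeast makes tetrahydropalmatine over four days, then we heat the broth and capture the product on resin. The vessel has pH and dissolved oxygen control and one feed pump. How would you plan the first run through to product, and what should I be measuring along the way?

Aim to reproduce the flask result on the first run, keeping the same medium, temperature and induction scheme. Run flasks from the same seed alongside, so you can tell a vessel problem from a culture problem.

- Start with about 1.8 L, leaving room for feed and foam. Calibrate pH before autoclaving and oxygen afterward, check the pump rate, and inoculate to an OD600 of 0.2 to 0.5.
- Unless your flask process says otherwise, use 30 °C, pH 5.5 and 1 vvm air, holding dissolved oxygen above 30% with stirring at 300 to 900 rpm. Use antifoam sparingly, since it can foul resin.
- When the initial sugar and ethanol run out, usually marked by a sharp oxygen rise, feed 50% glucose at about 3 mL/h, cutting back if ethanol builds up. Galactose-induced strains need their usual sugar switch. If that pump must also deliver base, use it for base and add sugar in small portions.
- Sample twice daily for OD, sugar, ethanol, tetrahydropalmatine and palmatine, and check for contamination. Assay cells as well as supernatant, and harvest when product plateaus.

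The heat step is the likeliest to scale badly, because it oxidizes tetrahydropalmatine to palmatine, and a large volume heats slowly and gets less air. Try 20 to 50 mL portions under your current conditions first, following both compounds at 0, 4, 12, 24, 36 and 48 hours. Allow about 36 hours at 98 °C and stop when palmatine levels off, since it keeps forming long after most tetrahydropalmatine has gone, probably from partly oxidized intermediates. Yield varies between broths, so calculate yours as moles of palmatine gained during heating per mole of starting tetrahydropalmatine. Match the pH to that of finished flask broth, which may be much more acidic. Then heat the bulk stirred and vented through a condenser, timing from when the liquid reaches temperature. If it lags, use shallow portions in flasks.

Cool, clarify and load onto your usual resin at about two bed volumes per hour, sizing the bed from a small binding test with this broth. Wash and elute as you do now. Record volume and concentration at every stage, and keep the pellet, flow-through and washes until you have accounted for the product.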